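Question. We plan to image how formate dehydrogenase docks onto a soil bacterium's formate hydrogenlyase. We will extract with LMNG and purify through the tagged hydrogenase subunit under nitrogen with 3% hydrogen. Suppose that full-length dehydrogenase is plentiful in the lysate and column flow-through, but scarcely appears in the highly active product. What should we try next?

Model answer. Proteolysis is an unlikely explanation, since the protein remains full length.

The experiment requires an attachment to outlast extraction, which tends to remove whatever is least firmly secured. Similarly, rice leaves made transparent for microscopy can lose fluorescent protein signal, possibly through inadequate fixation, so positive cells look negative. Here a docked subunit could be washed away and wrongly judged independent.

The E. coli enzyme suggests what to vary. Purified under hydrogen, it stays active but loses almost all its dehydrogenase, FdhF. In air it keeps some, despite damage to its nickel-iron site. The mechanism is unproven, and this relative may differ. Split one cell batch between air and the chamber, match lysis and buffers, and compare the ratio of dehydrogenase to tagged subunit. If air raises it, work in air through grid preparation.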